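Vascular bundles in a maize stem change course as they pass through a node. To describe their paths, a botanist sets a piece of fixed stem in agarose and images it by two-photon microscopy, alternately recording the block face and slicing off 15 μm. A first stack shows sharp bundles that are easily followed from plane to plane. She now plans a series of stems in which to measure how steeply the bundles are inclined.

Inclination requires a reference of known shape, because a smooth stack may still be sheared. Small offsets between planes can accumulate to a few hundred microns, chiefly in one direction, and the bundles alone cannot distinguish this from real inclination.

Surround each stem with fluorescent agarose beads about 90 μm wide, a few hundred per plane. All slices through a sphere share a lateral centre, so any apparent movement measures the offset. Segment the beads, fit radially symmetric profiles, reject poor fits, and link nearest neighbours across successive sections. Then find all plane offsets d simultaneously, holding one at zero, by minimising

Σ[(x_bi − x_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²).

Here x_bi is the centre of bead b in plane i, and σ_bi is its uncertainty. Treat y likewise, and subtract the offsets before measuring any bundle. Beads reserved from the calculation should then show no consistent lean.

Evidence for the size of the drift is limited to one instrument. Plot offsets against depth to establish it for your own.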